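Things that move alike through a separation tend to be taken for one thing. My reading supplies a neat case. Some guanine-rich DNA strands fold up alone, yet their loop arrangement slows them on a gel until they run among complexes of several strands. Position alone overcounts strands, and it takes independent evidence, such as melting behaviour or the response to dilution, to assign them.

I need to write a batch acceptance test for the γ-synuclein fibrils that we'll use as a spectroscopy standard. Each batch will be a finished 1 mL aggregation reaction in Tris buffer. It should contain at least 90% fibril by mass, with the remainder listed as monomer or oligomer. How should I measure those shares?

I too am sorting assemblies of a single building block, where differences in size and shape needn't produce different final positions. If I simply ran a sucrose gradient, its densest layer would be the crowded gel zone, with oligomers liable to be scored as fibrils. A poor batch could pass.

The DNA case can't tell me which second property to use. That comes from synuclein itself, though chiefly from one variant: dense oligomers that join fibrils in 50% sucrose remain suspended after 100,000g for 30 minutes in buffer alone. My test will begin with that spin. A batch passes if no more than 10% of its protein stays in the supernatant and the pellet looks fibrillar by microscopy. I'll then resolve the supernatant into monomer and oligomers on 10–50% sucrose, at 113,000g for four hours, alongside a monomer standard.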